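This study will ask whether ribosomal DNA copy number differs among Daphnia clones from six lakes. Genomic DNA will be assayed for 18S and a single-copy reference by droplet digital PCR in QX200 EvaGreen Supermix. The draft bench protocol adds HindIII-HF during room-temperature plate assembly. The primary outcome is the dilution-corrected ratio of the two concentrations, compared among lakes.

Ratios will be analysed only after digestion is verified, because HindIII-HF may barely cut in this mix at room temperature, leaving linked repeats to count once. As evidence is limited, we will test it ourselves. After confirming that sites separate repeats and spare both amplicons, we will incubate 22 µL reactions (1× supermix, 5.5 U enzyme, about 140 ng DNA) for 15 minutes at room temperature or 37 °C. A gel will compare them with uncut DNA and a digest in the enzyme's own buffer. The condition matching that digest, probably 37 °C, will precede all droplet generation.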